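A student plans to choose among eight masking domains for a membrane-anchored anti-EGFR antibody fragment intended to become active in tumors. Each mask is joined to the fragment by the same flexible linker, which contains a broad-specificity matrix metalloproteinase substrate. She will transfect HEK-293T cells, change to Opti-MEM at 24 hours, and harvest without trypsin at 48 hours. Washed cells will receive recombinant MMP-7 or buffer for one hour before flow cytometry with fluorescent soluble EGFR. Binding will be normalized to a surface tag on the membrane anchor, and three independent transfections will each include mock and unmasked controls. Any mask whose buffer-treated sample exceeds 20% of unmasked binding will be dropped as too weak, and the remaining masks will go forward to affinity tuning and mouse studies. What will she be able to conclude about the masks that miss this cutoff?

The cutoff treats the buffer sample as a measure of how well an intact mask blocks binding. To see whether that holds, follow the protein through the experiment. Before it meets buffer or MMP-7, it has passed through the secretory pathway and may have spent many hours on living cells, carrying a linker designed to be cut by many metalloproteinases.

HEK-293T cells have their own surface metalloproteinases, including ADAM10 and ADAM17, which can cut some MMP substrates. The change to Opti-MEM also removes most of the serum protease inhibitors for the final day. Some linkers may therefore be cut before the assay begins, and washing would carry the released masks away, although results differ between labs on how much these cells cleave such linkers.

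Do the controls catch this? Avoiding trypsin rules out cleavage by the harvesting enzyme, and mock cells reveal background staining. The tag corrects for expression, but it sits on the anchor and remains whether or not the mask does. The unmasked control defines full binding, while three transfections would simply reproduce any cleavage. Even a rise after MMP-7 shows only that some mask remained.

It is tempting to argue that a shared linker makes the problem equal for all eight. However, each mask can hold that linker in a different shape, tucked away in one construct and exposed in another. Imagine a perfect mask lost from 30% of molecules, and a weak mask that stays attached but permits 30% binding. Both fail with the same score. The first might be a valuable candidate that needs only a more selective linker, and changing the mask would be fixing the wrong part.

She can therefore conclude that a failing construct is too active in these cells with this linker, but not that its mask is too weak. That limit is certain from the design, although how much cleavage actually occurs is unknown.

Before dropping any mask, she should retest it with the substrate replaced by a noncleavable sequence of the same length and similar flexibility. If binding stays above 20%, poor masking is the likely explanation and she can drop it. If binding falls below the cutoff, she should keep the mask and reconsider the linker.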